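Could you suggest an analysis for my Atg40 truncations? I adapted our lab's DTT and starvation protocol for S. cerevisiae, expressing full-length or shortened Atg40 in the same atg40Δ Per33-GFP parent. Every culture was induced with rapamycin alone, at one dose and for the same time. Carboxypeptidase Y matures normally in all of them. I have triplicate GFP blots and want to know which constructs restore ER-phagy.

Most people would start with the fraction of reporter cleaved, and here that is right. It becomes unreliable when DTT is compared with another inducer, because DTT can impair the vacuolar enzymes that release GFP. Your cells saw only rapamycin, and their carboxypeptidase Y maturation indicates working proteases.

For each blot, take free GFP over free plus intact Per33-GFP, then compare every truncation with full-length Atg40. Include the deletion parent under the same treatment as your baseline. Constructs that reproducibly approach the full-length value restore ER-phagy.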